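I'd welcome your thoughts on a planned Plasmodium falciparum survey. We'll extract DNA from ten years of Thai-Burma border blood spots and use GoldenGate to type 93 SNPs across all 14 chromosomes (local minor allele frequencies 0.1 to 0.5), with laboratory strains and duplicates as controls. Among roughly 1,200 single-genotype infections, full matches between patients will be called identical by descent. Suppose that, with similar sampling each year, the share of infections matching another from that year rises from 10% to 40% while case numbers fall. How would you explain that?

I first want to know whether 93 SNPs could make unrelated parasites look identical. Two unrelated haploid parasites match at one SNP with probability 0.82 when the minor allele frequency is 0.1, and 0.5 when it is 0.5. Even with every marker at the worst value, a full match has a probability of roughly one in a hundred million, assuming independence. With about 720,000 pairs among 1,200 infections, I would expect fewer than 0.01 chance matches, and far fewer at realistic frequencies. Some linkage or a few missing calls would not bridge the gap to hundreds of matching infections. Close relatives could occasionally match while differing between markers, but that still reflects recent shared descent.

Then I think about sampling. Similar numbers each year remove the simple effect of having more potential partners. As cases fall, though, those samples cover more of the parasite population, so members of the same transmission chain are caught together more often. That could contribute appreciably, but it is itself a consequence of a shrinking population, and the matches remain real.

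I also wonder about a drug-resistant lineage expanding, which is credible on this border. If it explained the whole rise, I would expect a few large clusters sharing resistance alleles, whereas a general contraction should produce clusters on many genetic backgrounds. The genotypes, with resistance typing if needed, can separate these patterns.

My leading explanation is that falling transmission has left a smaller, more inbred parasite population. With fewer infectious bites, fewer people carry several genotypes, so mosquitoes more often take up gametocytes of just one. The parasites then self-fertilise, and the same multilocus genotype passes intact to successive patients. I would read the rise from 10% to 40% as real growth in clonal sharing, and would expect it to come with fewer mixed infections and longer-lived genotypes, without treating it as a fourfold fall in transmission.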